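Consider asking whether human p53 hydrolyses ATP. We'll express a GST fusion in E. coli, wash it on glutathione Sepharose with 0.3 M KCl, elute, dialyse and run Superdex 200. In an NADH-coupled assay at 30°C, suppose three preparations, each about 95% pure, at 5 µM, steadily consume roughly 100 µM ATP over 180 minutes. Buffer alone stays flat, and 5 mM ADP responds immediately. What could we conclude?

Let's start with the rate. We have 100 µM over 180 minutes, or about 0.56 µM per minute. Dividing by 5 µM protein gives roughly 0.11 turnovers per minute, which is one ATP per p53 every nine minutes.

Now, what differs between our sample and the blank? We added p53, but also everything that came with it from E. coli. Subtracting buffer cancels spontaneous background and leaves those passengers in the signal. The ADP control shows only that the coupling enzymes work.

How much contaminant would we need? An ATPase turning over twice per second would supply the whole rate at about 5 nM, or 0.1% of our protein on a molar basis. Our 5% impurity allowance is roughly fifty times that, and even an enzyme managing only a few turnovers per minute could fit within it.

Would one survive purification? That is quite likely, because p53 has disordered regions and a marginally stable core that attract chaperones such as DnaK and GroEL. A 0.3 M KCl wash won't reliably remove them, and they can travel with the large fusion oligomers on Superdex 200. DnaK also runs near 70 kDa, where it could hide under GST-p53 on a gel. Three preparations would reproduce the same contamination, and GST alone would be an incomplete control because it wouldn't recruit proteins that bind p53.

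So we can conclude that the preparations have weak apparent ATPase activity, but we cannot assign it to p53. Since p53 lacks a recognised ATPase fold, a bacterial passenger is the likelier source. We should confirm that the signal requires ATP, wash the bound fusion with Mg-ATP to release chaperones, add an ion-exchange step, and compare activity with p53 and chaperone content across fractions, using immunoblots or mass spectrometry. Activity that falls while p53 remains would expose contamination, whereas constant activity per p53 would begin to support an intrinsic function.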